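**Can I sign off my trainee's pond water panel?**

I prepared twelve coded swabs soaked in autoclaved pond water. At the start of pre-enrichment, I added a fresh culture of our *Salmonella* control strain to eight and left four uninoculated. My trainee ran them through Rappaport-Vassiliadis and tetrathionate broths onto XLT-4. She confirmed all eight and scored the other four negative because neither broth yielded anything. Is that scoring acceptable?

Yes, it is. Two negative broths are doubtful when a swab carries wild *Salmonella* from surface water, which can grow in pre-enrichment yet fail in both broths. With field samples, you would streak the pre-enrichment directly onto XLT-4 before calling anything negative.

Your water was autoclaved, however, so the four uninoculated swabs had no living environmental cells for the broths to miss. The only *Salmonella* present was the strain you added, and she recovered it every time. Accept the four negatives and sign off the panel.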